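Anyone extracting DNA from dried blood would assume that longer lysis releases more. For human DNA it does. But a night in hot guanidine can make scarce malaria parasite DNA undetectable, whereas an hour or two recovers it. Nobody knows why, and the healthy human control conceals the failure.

Fly geneticists likewise reach for a full 37 °C shock to activate a gene that launches DNA replication. Replication still begins, but the nuclei start more nearly together after 35 °C, probably because transcription recovers more evenly. These cases have no known mechanism in common. In each, the severe treatment passes an easy check while failing at the real task.

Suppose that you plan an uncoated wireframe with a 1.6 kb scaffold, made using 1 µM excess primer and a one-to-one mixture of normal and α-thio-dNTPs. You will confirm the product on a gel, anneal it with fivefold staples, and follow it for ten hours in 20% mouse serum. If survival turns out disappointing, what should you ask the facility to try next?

We would first question the intensity of the protective step, since it too is being judged by an easy check. The thio share stands where lysis time and temperature stood, and the scaffold band resembles the human control. Synthesis continues at 50%, but the particles misfold and are easily digested, perhaps because their strands pair more weakly. Reading that as insufficient protection would send you higher still and waste another batch.

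Ask us for less. Survival is greatest at roughly 15–20% α-thio-dNTPs, where about half the particles remain at ten hours, compared with a quarter without modification. Even 35% impairs folding. Raising staples from fivefold to twentyfold makes no visible difference, so the scaffold must be remade.

We recommend 160 µM normal and 40 µM α-thio nucleotide for all four bases, followed by your usual anneal. Examine it by atomic force microscopy beside an unmodified control, and reduce the share further if unfolded scaffold is more common.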